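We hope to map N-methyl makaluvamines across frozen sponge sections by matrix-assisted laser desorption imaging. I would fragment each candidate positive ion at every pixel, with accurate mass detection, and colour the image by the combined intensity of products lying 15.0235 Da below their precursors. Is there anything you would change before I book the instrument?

Each pixel will brighten whenever an ion ejects CH₃, whatever those atoms belonged to originally. Methyl-free makaluvamine I does this in positive electrospray at 40 eV on a quadrupole time-of-flight instrument. If that carries over to laser desorption, your map would include unmethylated alkaloid. Spot makaluvamine I and N-methylated makaluvamine A separately with your matrix, and fragment both at imaging settings. Methyl loss counts as support only if A alone shows it. Map each precursor individually, and caption it N-methyl only when its formula and whole spectrum match an N-methyl reference.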